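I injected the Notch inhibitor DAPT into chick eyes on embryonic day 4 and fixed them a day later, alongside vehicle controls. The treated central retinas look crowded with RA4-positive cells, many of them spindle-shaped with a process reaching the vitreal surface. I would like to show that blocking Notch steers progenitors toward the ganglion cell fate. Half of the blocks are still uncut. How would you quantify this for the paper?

Use those blocks for a new stain. Blocking Notch promotes differentiation broadly, and young neurons of every retinal class pass through an RA4-positive, neurofilament-M-positive phase. Your spindles could include amacrine and horizontal precursors heading inward.

1. Pair embryos by Hamburger–Hamilton stage, and section at 10 µm, always about 300 µm from the optic nerve head.
2. Apply Islet1 antibody (try 1:50), Prox1 antibody (1:5,000) and DAPI. Using thin confocal slices, tally Islet1-positive nuclei lacking Prox1 from one retinal surface to the other. This is the essential change.
3. Remove choline acetyltransferase-positive cells, or corroborate with Brn3a. Cholinergic amacrine cells share that Islet1/Prox1 profile, and although they normally become detectable on day 6, DAPT may bring them forward.
4. Check both groups for unwanted Islet1 overlap with AP2α. This tests for other amacrine cells but misses cholinergic ones.

Present RA4 as labeling mixed neuronal precursors, and the new counts as estimates. Before claiming a fate switch, show that ganglion cells gained relative to other neuronal classes, since faster neurogenesis alone could raise their number.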